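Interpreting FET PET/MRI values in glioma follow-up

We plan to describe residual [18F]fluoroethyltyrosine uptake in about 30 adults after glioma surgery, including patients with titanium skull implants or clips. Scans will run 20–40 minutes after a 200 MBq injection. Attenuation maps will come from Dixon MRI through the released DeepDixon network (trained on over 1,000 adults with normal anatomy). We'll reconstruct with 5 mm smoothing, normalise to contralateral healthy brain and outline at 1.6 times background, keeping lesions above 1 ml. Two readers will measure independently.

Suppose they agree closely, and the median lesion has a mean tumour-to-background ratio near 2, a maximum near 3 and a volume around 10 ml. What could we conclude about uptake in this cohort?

DeepDixon converts MRI into a synthetic CT, which is used to correct PET counts for attenuation. Each correction depends on the whole path that the photons take through the head, mostly soft tissue.

Could implants and surgical defects missing from the training data mislead it? Locally they could, but titanium plates and clips are thin and usually leave small voids. Mislabelling a few millimetres of bone changes attenuation along the affected paths by roughly a few percent, and many paths miss the spot entirely. Even a 5% error would move a ratio of 2 only to 1.9 or 2.1. Outlines could shift somewhat, particularly for small lesions touching an implant, but that is unlikely to alter the cohort picture.

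You can conclude that the measured lesions show clearly increased FET uptake, typically averaging twice background and peaking at three times, over about 10 ml, with good agreement between readers. These values describe lesions above your 1.6 and 1 ml thresholds and are consistent with metabolically active residual glioma.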